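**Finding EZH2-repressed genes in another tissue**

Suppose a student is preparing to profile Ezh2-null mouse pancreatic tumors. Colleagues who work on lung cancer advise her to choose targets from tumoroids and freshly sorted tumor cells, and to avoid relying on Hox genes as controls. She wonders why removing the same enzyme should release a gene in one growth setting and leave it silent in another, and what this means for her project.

The effect is clear, although its cause is unresolved. In KRAS G12D, Trp53-null mouse lung adenocarcinoma, Hox transcripts increase after Ezh2 deletion in monolayers and remain off in tumoroids and tumors. Foxp2 increases in every one of these settings. A list drawn from monolayers therefore misrepresents the tumor.

Null tumoroids lose most peaks of the repressive mark H3K27me3 but retain some, including those at Hox promoters. This remnant may maintain silence. Alternatively, monolayers may favor a cell state with Hox activators that tumoroids lack, which would make the mark a poor predictor of expression. Selecting genes whose measured expression rises in both tumoroids and sorted tumor cells works either way.

For the pancreas, agreement between formats is an open question. Before paying for sequencing, the student should run RT-qPCR for Foxp2 and several Hox genes in wild-type and verified null cells, both cultured and freshly sorted from tumors. Foxp2 is the first candidate to look at, and she should take as her positive control a gene that rises in both preparations.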